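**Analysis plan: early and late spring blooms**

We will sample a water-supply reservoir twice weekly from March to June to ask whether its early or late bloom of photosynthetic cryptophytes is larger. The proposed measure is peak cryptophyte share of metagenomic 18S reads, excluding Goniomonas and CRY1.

Read peaks alone could make unequal blooms look alike. Shares depend on other eukaryotes, and we suspect that plastid-free cells also contribute reads under algal names that escape our exclusions.

We will therefore keep dark, Lugol-fixed water from every sampling, then count and measure plastid-bearing cryptophytes in settling chambers. Filtered reads will represent their relative abundance only if they mirror counts on six to eight dates extending beyond both blooms, with denominators matched for taxa and size. The bloom with the greater peak biovolume will be reported as larger.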